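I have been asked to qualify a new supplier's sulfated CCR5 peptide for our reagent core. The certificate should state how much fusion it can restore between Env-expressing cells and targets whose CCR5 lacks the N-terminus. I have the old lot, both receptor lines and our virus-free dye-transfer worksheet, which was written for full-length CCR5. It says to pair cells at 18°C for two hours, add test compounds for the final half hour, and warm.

The worksheet treats the peptide as a last-minute test compound, but here it is part of the receptor. It binds fast, which makes half an hour look adequate. However, the next step, engagement of truncated CCR5, seems to take hours and to depend on bound peptide. My first ninety minutes would do nothing for that step, and a good lot could look severalfold too weak. Going straight to 37°C is no cure, since Env probably inactivates before assembly is done.

The 18°C also needs changing, because the truncated receptor engages poorly in that cold. I will run a temperature series for each line, with peptide on the truncated cells, and choose the warmest setting that gives no fusion. I expect roughly 27°C, with full-length CCR5 staying near 18°C.

For each lot, I will put in 200 μM peptide as I combine the cells. Each plate gets two hours at its own arrest temperature, followed by two hours at 37°C with the peptide still there, and then imaging. Truncated cells without peptide supply the background. A few wells get saturating gp41 inhibitor immediately before warming, and appreciable dye mixing there would mean my arrest leaked.

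To get F, I will divide fused cells by the total of fused cells and unfused targets in contact with an effector. The certificate value is then 100 × [F(truncated with peptide) − F(truncated alone)] / F(full-length).

How sure am I? Support for the timing comes from one Env, and the temperature preference comes from a peptide-independent variant. Ours may gain less if it already uses peptide well, so I will keep late-addition and direct 37°C wells for comparison. I will also vary the hold to find the plateau and record surface CCR5, since a twofold mismatch can matter considerably. The certificate will say that this is rescue capacity under favorable conditions and does not describe efficiency at body temperature.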